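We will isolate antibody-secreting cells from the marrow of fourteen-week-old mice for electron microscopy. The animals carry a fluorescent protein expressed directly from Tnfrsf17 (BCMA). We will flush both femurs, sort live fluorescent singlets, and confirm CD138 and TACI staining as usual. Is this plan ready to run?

Review: One signal selects the cells, which invites error wherever unexamined populations can produce it too. The Legiolert water test, for instance, can count unrelated bacteria as Legionella because they also cloud its wells.

BCMA does have another site of expression, the 4- to 8-cell embryo, and that is probably why constitutive BCMA-Cre labels an entire mouse. Predicting a Cre pattern therefore requires checking each stage through early post-implantation development. But an embryonic pulse can only colour adult tissue if something records it permanently. Your fluorescent protein comes straight from the locus and reflects recent expression, so any made in the embryo is long gone. In adult marrow, this reporter labels only antibody-secreting cells. Run the sort as written.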